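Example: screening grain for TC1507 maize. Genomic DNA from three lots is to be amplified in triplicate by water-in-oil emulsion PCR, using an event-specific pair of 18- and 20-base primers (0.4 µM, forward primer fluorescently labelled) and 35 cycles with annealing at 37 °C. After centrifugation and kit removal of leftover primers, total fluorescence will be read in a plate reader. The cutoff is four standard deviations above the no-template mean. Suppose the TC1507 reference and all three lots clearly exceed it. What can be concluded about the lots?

The lots cannot yet be called positive for TC1507. The result shows that their DNA yields more retained fluorescence than a reaction without template, which conventional maize might also do.

The question is whether these primers could amplify unrelated maize sequences, and here that is likely. Primers of 18 to 20 bases normally anneal at roughly 55 to 60 °C. At 37 °C they can bind and extend from partly matched sites, and the maize genome, at over two billion bases, offers many. Once a stray product carries primer sequences at both ends, it amplifies efficiently over the remaining cycles. The emulsion reduces competition between templates, but it does not prevent mispriming within a droplet.

Cleanup removes free primers while retaining longer labelled products, and the plate reader adds them all together regardless of size or sequence. The no-template control accounts for residual primer and primer dimers, but it contains no genomic DNA to misprime on, so even a cutoff of four standard deviations offers no protection. The reference would fluoresce whether or not the assay was specific, and triplicates would repeat the same error.

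Run verified TC1507-free maize at the same DNA input, raise the annealing temperature until only the reference gives the expected product, and set the cutoff from that negative maize. Then retest the lots, confirming positives by sequencing the product or by event-specific probe qPCR.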